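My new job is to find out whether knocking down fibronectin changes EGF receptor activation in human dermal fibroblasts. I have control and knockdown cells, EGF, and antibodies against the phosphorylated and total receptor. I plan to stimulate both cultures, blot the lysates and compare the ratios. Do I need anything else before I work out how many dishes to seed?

I need to know how much receptor EGF can reach. Cultured myotubes without the matrix protein ColQ keep normal total MuSK but have roughly 40% less at the surface, so normal-looking phospho/total hides higher phosphorylation per surface receptor. That isn't established for fibronectin, so I'll check.

I'll label parallel unstimulated dishes with membrane-impermeable biotin, lyse, capture on streptavidin, and blot EGF receptor against transferrin receptor. If input totals match, I'll divide phospho/total by the surface level, both relative to control. I'm seeding the extra dishes and reporting all three numbers.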